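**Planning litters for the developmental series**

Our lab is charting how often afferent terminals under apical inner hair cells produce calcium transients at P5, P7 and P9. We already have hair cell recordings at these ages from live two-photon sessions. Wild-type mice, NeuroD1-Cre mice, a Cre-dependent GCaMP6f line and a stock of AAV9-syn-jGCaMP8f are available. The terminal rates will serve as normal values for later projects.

1. Cross NeuroD1-Cre with the GCaMP6f line for every age, because small terminals need ample indicator to reveal weak transients.
2. Do not substitute neonatal injection to get the newer sensor. You could lose around nine in ten otherwise detectable events, probably through low expression.
3. Judge labelling by live brightness and noise, because neither antibody staining nor normalising to labelled terminals makes up for missing photons.
4. Compare any vector with age-matched pups from the cross before trusting its rates, because evidence is sparse and other vectors may do better.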